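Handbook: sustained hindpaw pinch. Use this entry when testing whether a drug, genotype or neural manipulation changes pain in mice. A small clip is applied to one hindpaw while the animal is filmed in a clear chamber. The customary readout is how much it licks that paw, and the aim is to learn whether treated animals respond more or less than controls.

1. Film a baseline after dosing, about 60 seconds of pinch, and a fixed period after removal. Start with five minutes and confirm in pilots that controls settle sooner. The baseline reveals behavior caused by treatment alone.
2. **Time shaking as well as licking.** Mark each episode's start and end, and report seconds and bouts. Intense shaking can crowd out licking, so licking alone can make heightened pain look like analgesia.
3. **Keep scoring after removal.** Sensitized mice can lick for minutes, whereas controls soon stop.
4. Prespecify shaking during pinch, licking during pinch and licking afterward as main outcomes, because direction depends on all three. More shaking with prolonged later licking means a heightened response, even if licking during pinch falls.
5. Claim reduced pain only if responding falls, nothing replaces it and movement is intact. Record jumps, escape attempts and open-field behavior to catch motor effects or hypervigilance.
6. Plot shaking against licking per mouse, inspect bout timelines, and confirm with another sustained stimulus. Evidence for the reversal is limited, and competition between the behaviors has not been tested directly.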